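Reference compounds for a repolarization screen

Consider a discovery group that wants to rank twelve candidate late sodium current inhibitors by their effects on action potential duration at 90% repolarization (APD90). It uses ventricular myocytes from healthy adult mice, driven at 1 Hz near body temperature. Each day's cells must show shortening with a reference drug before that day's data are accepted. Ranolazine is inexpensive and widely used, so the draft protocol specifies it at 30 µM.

A reference drug must be chosen for its net effect in the cells being used. In mouse myocytes, 30 µM ranolazine does suppress late sodium current, but APD90 becomes longer. The draft rule would thus reject sound preparations. It is tempting to assume that the drug acts selectively in a species with little IKr, the potassium current it is known to block. Removing one off-target, however, leaves any others in play.

The better reference is the more selective eleclazine at 10 µM. It shortens APD90 in healthy cells, which suggests that even their small late current delays repolarization.

Because the supporting evidence is sparse, qualify the reference locally. Confirm late current block by voltage clamp at that concentration, then record action potentials before and during exposure. Express each response as 100 × (treated − baseline)/baseline, and set the acceptance threshold against time-matched vehicle. Test candidates in voltage clamp as well, since an effective blocker with extra targets may rank poorly on APD90. The rankings should not be carried over to humans, whose repolarizing currents differ.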